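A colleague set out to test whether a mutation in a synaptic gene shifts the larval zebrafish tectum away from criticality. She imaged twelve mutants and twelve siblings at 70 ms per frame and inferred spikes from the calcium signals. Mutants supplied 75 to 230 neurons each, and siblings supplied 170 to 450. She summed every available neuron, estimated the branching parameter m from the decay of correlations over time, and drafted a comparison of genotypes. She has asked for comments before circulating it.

The draft cannot yet separate genotype from neuron count. Multistep regression tolerates spikes missed at random, but imaging follows fixed cells and sums their spikes within slow frames. Together these conditions can bias m downward, severely below roughly 100 neurons. The mutants could therefore look less critical simply because they supplied fewer cells. I recommend the following reanalysis.

First, regress summed activity A(t+k) on A(t) and fit the slopes to r_k = b·m^k. Give all fish the same lag range, covering several multiples of τ = −Δt/ln(m).

Next, screen for nonstationarity by also fitting an offset exponential and a line. Drop a recording if the offset more than halves the squared residual, if the two τ values differ by over twice the smaller, or if the line outperforms the plain exponential. Keep a clearly decaying curve whose only fault is that mean r_k is not significantly positive.

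The essential change comes next. In every larva, refit many random subsets of, say, 50, 75, 100, 125, 150 and 200 neurons, as available, and plot m against count. With genotypes concealed, select a single count where the curves have levelled off. Start by considering 125 or more, remembering that this guidance rests on one model. Leave out larvae below that count and state how many each genotype loses. Do not cut everyone to 75 for the main analysis, because the bias varies with true m and need not cancel.

Average the draws to give one m per larva. Describe it as a probable lower bound, particularly if the curves still climb. Should any frame intervals differ, compare τ instead.

Finally, verify that time-shuffled data give slopes near zero. Matching is a reasoned precaution that has not itself been validated, so see whether any genotype difference persists at other common counts, including a lower one that readmits the excluded fish. Only curves that are flat across all counts would justify the original analysis.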